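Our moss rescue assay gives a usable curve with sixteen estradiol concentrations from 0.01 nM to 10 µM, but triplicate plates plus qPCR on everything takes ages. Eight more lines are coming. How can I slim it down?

Drop to eight conditions and save most of the qPCR for your best lines.

- Use solvent alone, 1 µM and six doses about twofold apart, centred on your current half-maximal concentration for rescue. Keep the steps close, because graded rescue with XVE in moss can fall entirely between 0.02 and 1 nM.
- Spot several lines onto each plate, well spaced, and run one plate per dose on two separate occasions. Include your characterized line as a benchmark.
- Freeze tissue from every condition, but initially run qPCR only on the solvent, highest titration dose and 1 µM samples from one run. Locate thresholds by phenotype, since qPCR may not resolve low doses.

With four new lines per plate, that is 32 plates and 24 initial RNA preps for the new lines. Take the best two or three, with little leakiness and the fullest rescue, to a third replicate and fuller qPCR. Add doses only if a line's response falls outside your window. Some lines need far more estradiol, so titrate the gap if 1 µM adds expression or rescue.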